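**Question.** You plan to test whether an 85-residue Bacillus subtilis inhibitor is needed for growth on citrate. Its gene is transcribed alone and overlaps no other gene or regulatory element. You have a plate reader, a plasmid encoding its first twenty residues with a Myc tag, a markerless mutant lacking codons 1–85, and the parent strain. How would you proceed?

**Model answer.** Disrupting neighbouring genes is the usual worry, but this gene stands alone and the mutation leaves no marker.

The tagged fragment suggests another difficulty, since a sizeable addition can stop a small molecule from working. With an early-stop allele, an inactive fusion can conceal the fact that the cell's own untagged remnant still functions, making a needed protein look dispensable.

That error depends on the mutant making part of the protein. This one lacks all 85 codons, so it is null by construction, and the plasmid is irrelevant.

I would grow independent cultures of mutant and parent on citrate and compare rates and yields. Equal growth means that the protein is dispensable under these conditions. I would confirm any defect by ordinary complementation.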